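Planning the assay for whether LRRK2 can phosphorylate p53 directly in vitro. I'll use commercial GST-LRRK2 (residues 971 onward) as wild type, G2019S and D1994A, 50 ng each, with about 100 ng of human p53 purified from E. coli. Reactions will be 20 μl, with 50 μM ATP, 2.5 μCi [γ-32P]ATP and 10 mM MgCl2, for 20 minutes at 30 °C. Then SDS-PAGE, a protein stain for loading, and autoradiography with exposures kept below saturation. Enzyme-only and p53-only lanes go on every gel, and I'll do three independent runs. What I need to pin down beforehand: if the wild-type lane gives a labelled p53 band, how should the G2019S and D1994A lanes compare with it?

The expected order is G2019S above wild type, with D1994A at or near background. G2019S lies in the activation segment and typically raises kinase activity by roughly two- to threefold. D1994A removes the catalytic aspartate, so it should abolish both p53 labelling and LRRK2 autophosphorylation. The autophosphorylation band, at around 200 kDa, will be well separated from p53 and should follow the same order.

Could the construct undo this? It lacks the N-terminal region and carries GST, and either change might affect which substrates reach the active site. However, it retains the ROC, COR, kinase and WD40 domains, including both mutated positions and the site that recognises the substrate sequence. All three enzymes share the same truncation and tag, so any extra permissiveness towards p53 would apply to each. It would not restore activity to D1994A, and there is no good reason for it to reverse the effect of G2019S. Whether full-length LRRK2 acts on p53 in cells is a later question that doesn't alter this comparison.

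The amounts also allow a difference to show. Each reaction has about 1 nmol of ATP against roughly 2 pmol of p53 and 0.25 pmol of enzyme, so ATP will not run out. I'll subtract background, normalise the p53 signal to its stain and express it relative to wild type within each run. The p53-only lane should be blank, and the enzyme-only lane should have no band at the p53 position. Substantial labelling with D1994A would point to a contaminating kinase, but I have no reason to expect it.

The original prediction holds: G2019S should give a stronger p53 band than wild type, roughly double or somewhat more, and D1994A should give little or none. That pattern across three runs would support direct phosphorylation of p53 by LRRK2 in vitro.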